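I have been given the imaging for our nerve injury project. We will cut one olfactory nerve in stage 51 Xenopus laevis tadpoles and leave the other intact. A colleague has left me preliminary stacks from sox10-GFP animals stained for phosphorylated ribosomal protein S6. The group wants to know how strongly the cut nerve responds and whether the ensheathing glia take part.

My main decision is how to recognize the glia. Using GFP as a mask would miss nearly all of them. In this nerve, the reporter marks a few round cells, mostly near the surface, and anti-GFP does not uncover a sheath. They could be precursors, or the transgene may not track Sox10. I need vimentin, which shows around 300 fusiform cells distributed through an intact nerve.

1. I'll pilot vimentin alongside GFP in uninjured siblings. The evidence is thin and other labs' results are mixed, so I need counts from our line.
2. I'll label axons by nasal dextran electroporation about three days before fixation, then time the cuts to collect animals 24 and 48 hours after injury, keeping uncut controls.
3. I'll fix for one hour, make 300 µm horizontal slices, and apply vimentin antibody at 1:250 for two nights at 4°C. I'll also stain phospho-S6 and nuclei.
4. I'll reslice full-thickness stacks at the front, middle, and back, looking for vimentin-positive processes enclosing axons.
5. I'll judge marker, shape, depth, and abundance together. Numerous bipolar cells at all depths are putative ensheathing glia. Vimentin may also stain fibroblasts, so I'll use fibronectin to recognize the few dozen flat cells sleeving the whole nerve. Rare round surface cells could be macrophages, which mpeg1-GFP animals would show.
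6. If I need complete outlines, I'll electroporate single cells with dextran, since vimentin shows only cytoskeleton.
7. I'll crop out the bulb, whose neurons stain regardless of injury, and divide the summed, background-subtracted phospho-S6 signal in the cut nerve by that in the intact nerve. I expect about 1 without injury, a variable peak near fivefold at one day, and nearly baseline by two.

Several cell populations respond, so that ratio cannot establish glial involvement. For that, I must find phospho-S6 within the vimentin-positive wrapping cells.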